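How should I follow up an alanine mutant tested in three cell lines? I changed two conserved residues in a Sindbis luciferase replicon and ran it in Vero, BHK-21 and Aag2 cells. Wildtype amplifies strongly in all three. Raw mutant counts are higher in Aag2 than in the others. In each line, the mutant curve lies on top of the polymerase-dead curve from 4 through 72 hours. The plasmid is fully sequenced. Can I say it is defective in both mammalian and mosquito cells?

Yes, you can report no detectable replication in any of the three lines.

Host comparisons become misleading when a mutant appears to replicate somewhere. That signal may come from genomes that have returned to wildtype and outgrown the mutant, so the RNA needs sequencing before anyone claims tolerance. Your mutant follows the polymerase-dead control everywhere, including Aag2. There is no amplified signal to attribute to a revertant, and sequencing the cells' RNA would mostly return leftover input. The higher Aag2 counts are shared by the dead control, so they reflect something like delivery, translation or reporter turnover.

The usual follow-up is the right one.

1. Plot mutant, wildtype and dead control separately for each line. Each line has its own baseline, which makes raw counts a poor basis for comparing them.
2. Check the transcript on a gel, and compare the earliest reading with untransfected cells. Early light from translation of input RNA shows that delivery worked.
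3. Confirm the result with an independent transcript preparation, so that it does not rest on one batch.
4. Test whether the altered protein is stable. Express the mutant and parental versions from a nonreplicating construct, and compare them by western blot with a loading control. A replicating wildtype would be an unfair reference, because it makes more template and therefore more protein.
5. Look at polyprotein processing on the same blot. If the mutant band is weak, follow its decay after blocking translation to distinguish rapid loss from poor production.

If the protein is scarce or incorrectly processed, that may explain the failure, and you cannot yet assign the residues a direct role in RNA synthesis. If it accumulates normally, a functional defect becomes more likely, although abundance does not prove correct folding. Either way, state your detection limit, and remember that a double substitution does not tell you which residue is responsible.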